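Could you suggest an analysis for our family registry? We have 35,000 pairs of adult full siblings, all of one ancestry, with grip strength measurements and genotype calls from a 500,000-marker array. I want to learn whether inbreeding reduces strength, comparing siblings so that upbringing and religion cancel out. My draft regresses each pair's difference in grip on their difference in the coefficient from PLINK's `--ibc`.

Keep the design, but change the predictor to F_ROH, the proportion of the genome in long homozygous runs. Siblings differ in the segments they inherit identically from both parents, which unmask the rare recessives thought to matter. They also differ in accidental homozygosity at common SNPs. Your coefficient, F_UNI, includes that noise, and pairing cannot cancel it.

First, filter the autosomal calls at 5% minor allele frequency and 3% missingness for both markers and people, without imputation or pruning.

Next, run `--homozyg --homozyg-kb 1500 --homozyg-snp 50 --homozyg-window-snp 50 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`. Each sibling's summed kilobases divided by 3,000,000 gives F_ROH.

Then regress deviations from family mean grip on the corresponding deviations in F_ROH, age and sex. Your draft would recover only around var(F_ROH)/var(F_UNI) of this slope, taking both variances within families. Expect wide intervals, because siblings with unrelated parents differ little in F_ROH.

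Finally, since not every group finds F_ROH superior, enter both sets of deviations together and look at which keeps the association.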